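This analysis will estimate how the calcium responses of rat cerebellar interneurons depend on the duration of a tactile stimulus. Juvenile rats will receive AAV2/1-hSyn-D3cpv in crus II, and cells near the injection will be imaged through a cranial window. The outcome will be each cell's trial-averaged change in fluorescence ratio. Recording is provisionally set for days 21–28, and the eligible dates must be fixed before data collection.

Those dates may be too late. In mouse crus II, interneurons near this vector are usable from days 3–4 to about day 6, then visibly bleb and die. Whether rats behave likewise is an open question.

For each batch, we will inject two or three rats at working dose and two or three at one-tenth, checking stacks for blebs and missing cells every 2–3 days through days 3–31. We will retain our dates with an undamaging, sufficiently bright dose. Otherwise, we will record as soon as expression allows and stop 2–3 days before damage appears.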